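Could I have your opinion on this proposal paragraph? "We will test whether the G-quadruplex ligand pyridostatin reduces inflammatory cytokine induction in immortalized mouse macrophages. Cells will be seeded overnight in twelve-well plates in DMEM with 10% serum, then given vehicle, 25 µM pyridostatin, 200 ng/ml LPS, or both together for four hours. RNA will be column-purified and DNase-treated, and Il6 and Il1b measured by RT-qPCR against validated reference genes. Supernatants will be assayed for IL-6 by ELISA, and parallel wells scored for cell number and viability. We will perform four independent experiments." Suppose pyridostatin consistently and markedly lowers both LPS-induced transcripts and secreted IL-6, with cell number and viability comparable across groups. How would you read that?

With both transcripts and secreted IL-6 falling, I first ask whether the cells are simply dying or the measurements are misleading. Comparable cell number and viability argue against death. Pyridostatin carried into the RNA could inhibit reverse transcription, but column purification, validated reference genes and the independent ELISA make that unlikely. The decrease itself looks real.

Pyridostatin can also cause DNA damage and transcriptional stress before viability falls, and 25 µM is a substantial dose. That limits claims about particular quadruplexes, although it would still be an effect of the compound on the macrophage.

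A more basic question is whether the cells received the same effective stimulus. Pyridostatin has an aromatic scaffold bearing three primary amines, making it polycationic in medium. LPS has anionic phosphates beside a hydrophobic region, and cationic amphiphiles can bind it and block its delivery to TLR4, as polymyxin B does. Here the two are added together. Assuming a rough LPS mass of 10 kDa, 200 ng/ml is about 20 nM, so the drug is in roughly thousandfold excess. Serum might compete for binding, but I cannot assume it prevents this. Neutralized LPS would give exactly these results, with healthy cells, in every repeat, and none of the four groups would reveal it.

I would conclude with good confidence that co-treatment lowers the LPS response, while treating LPS neutralization as a credible, unproven risk to the claim that pyridostatin acts on the cells. I would make one addition, repeating the comparison with a stimulus that lacks lipid A and is not anionic, such as the TLR2 agonist Pam3CSK4, at a dose giving similar induction. Comparable suppression would support a cellular effect, though not yet a quadruplex mechanism, while suppression confined to LPS would point toward sequestration or a TLR4-specific step.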